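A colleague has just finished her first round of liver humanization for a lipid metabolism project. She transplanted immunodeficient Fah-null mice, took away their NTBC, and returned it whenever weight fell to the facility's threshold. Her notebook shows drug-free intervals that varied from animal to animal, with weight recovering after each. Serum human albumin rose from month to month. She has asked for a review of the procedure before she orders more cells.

The procedure is sound and can be repeated unchanged.

The thing to ask of any such protocol is whether the scale warns early enough for NTBC to help. In Fah-null rats it often does not. Their weight is an unreliable reflection of ALT and AST, and withdrawal can be fatal within a couple of weeks. A rat protocol should therefore specify tested, fixed intervals beginning the week before transplantation, with 7 days at 0.2 mg/L and 4 days at 5 mg/L as the starting point. Even two extra days of injury per cycle can cost about half a cohort.

She used mice, which usually survive four to eight weeks of withdrawal and for which cycling by weight is established practice. The unequal intervals simply reflect animals reaching the threshold at different times.

For the next round, she should record baseline weights, restore NTBC at the same threshold or on signs of illness, and allow recovery before withdrawing it again. She should continue the albumin measurements and confirm final repopulation on stained whole sections from three lobes.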